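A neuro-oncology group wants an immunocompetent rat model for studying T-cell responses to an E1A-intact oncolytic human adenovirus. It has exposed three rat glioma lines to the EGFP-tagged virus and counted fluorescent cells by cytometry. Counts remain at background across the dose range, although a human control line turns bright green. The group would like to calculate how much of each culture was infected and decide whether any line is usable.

Let p be the fraction of cells entered, a the fraction of those expressing E1A, and r the fraction of E1A-expressing cells that make detectable EGFP. In this simple model:

E1A-positive fraction = p × a

Green fraction = p × a × r

Equating green cells with entered cells assumes that a and r are both near one. If infection stalls after early expression, r can approach zero, leaving the culture dark even when p is large. The counts therefore cannot give p. Hexon and killing likewise depend on later steps.

Measuring E1A removes r, and any new expression establishes that p exceeds zero. Accordingly, blot at 24 and 48 hours after 0, 10, 100 and 1,000 PFU per cell, with an immediate-wash control for carryover. Keep lines with new E1A, discarding only those negative at the maximum dose while the human control works.

Surface MHC I and CD80 can rise even when r is near zero, so measure them on all live cells. That behavior, and the accompanying tumor response, rest on limited mouse evidence. Both need direct testing in rats.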